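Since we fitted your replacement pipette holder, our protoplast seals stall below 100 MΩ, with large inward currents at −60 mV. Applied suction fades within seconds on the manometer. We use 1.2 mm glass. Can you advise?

The fading suction points to an air leak, most likely because the holder's gasket is too large for your 1.2 mm glass. Without steady suction the seal stalls, and the inward current is what you'd expect from that: 100 MΩ passes 600 pA at −60 mV.

To locate the leak, fit a capillary with its end melted shut, apply suction and close the valve. The reading should hold for a minute. If it fades, clamp the tubing just before the holder and repeat. If it now holds, the holder is leaking.

1. Check the gasket and cap size. Parts for 1.5 mm glass often won't seal on 1.2 mm, and the pipette will wobble or slide out easily. Fit the 1.2 mm versions rather than tightening harder, which can crack the glass.
2. Look for a missing, split or badly seated seal, including the one where the silver wire enters. Clear any glass fragments and reassemble finger tight.
3. If pressure falls with the holder clamped off, check the tubing and valve. Also trim the tubing end at the side port, as it may have stretched during the swap.

Meanwhile, your old holder or its gasket, if compatible, should get you recording. If the holder still leaks with the correct seals, send us the model and test result so we can look into a replacement.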